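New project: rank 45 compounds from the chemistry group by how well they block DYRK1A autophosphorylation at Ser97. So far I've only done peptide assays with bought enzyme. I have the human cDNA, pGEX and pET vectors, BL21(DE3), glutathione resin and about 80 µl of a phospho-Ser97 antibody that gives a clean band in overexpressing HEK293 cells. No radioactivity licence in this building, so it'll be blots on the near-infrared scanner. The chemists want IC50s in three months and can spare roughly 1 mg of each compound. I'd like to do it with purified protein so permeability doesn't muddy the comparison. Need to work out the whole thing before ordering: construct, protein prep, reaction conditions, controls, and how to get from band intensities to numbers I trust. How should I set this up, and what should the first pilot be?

I'd use DYRK1A Y319E expressed in the cold. Ser97 autophosphorylates once, during folding, and mature enzyme won't repeat it after phosphatase treatment. Cold holds the reaction back, while the glutamate mimics the activation-loop phosphorylation it seems to need first. Y319D also works, but acidic substitutions at Tyr321 cause aggregation.

Order a cold-shock vector and Strep-Tactin. Clone Y319E, wild type and kinase-dead K188R with N-terminal GST and C-terminal Twin-Strep tags. Induce with 1 mM IPTG for 24 hours at 6 °C. Purify cold on Strep-Tactin, then glutathione resin, leaving the protein on the beads.

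Use 0.5 pmol in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl2, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. At 37 °C, incubate with compound (1% DMSO) for 30 minutes, 0.1 mg/ml BSA for another 30, then 100 µM ATP for two hours. Elute in SDS-urea buffer.

Pilot all three proteins with and without ATP, plus a 10 µM harmine control. Only Y319E should gain phospho-Ser97, though wild type should phosphorylate your peptide similarly.

Blot phospho-Ser97 and tag in separate channels, checking linearity with a dilution series. From their ratios, calculate (compound − no ATP)/(DMSO − no ATP) on each gel. Screen at 1 and 10 µM, then fit four-parameter curves to eight threefold dilutions of the best ten, in three independent runs. Compare phosphotyrosine and peptide readouts for selectivity.

One milligram is ample, but your antibody makes only 80 ml at 1:1,000, so use membrane strips in 2 ml.

The mutant probably mimics the folding intermediate only partly, so confirm hits on wild type, adding compound before cell-free translation (PURExpress; expect a weak signal) or as expression begins in HEK293 cells. These are also your fallbacks if the pilot fails.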